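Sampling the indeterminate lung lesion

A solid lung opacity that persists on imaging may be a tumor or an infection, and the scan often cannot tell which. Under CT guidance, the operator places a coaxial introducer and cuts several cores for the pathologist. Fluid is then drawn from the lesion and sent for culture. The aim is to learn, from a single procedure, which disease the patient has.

A quick report of "benign cores" will wrongly reassure some patients, because cores miss roughly one cancer in ten. Suction can collect tumor cells that the cutting needle missed, but nobody sees them if all the fluid is cultured.

Send part of that fluid for a paraffin cell block. Although less sensitive than cores, it detects different cancers and may roughly halve the misses.

Fix two or three cores in 10% formalin and request organism stains. Remove the gun, attach a 10 mL syringe to the introducer, and aspirate just before withdrawal. No second needle is required. Keep sterile, unfixed portions for cultures and, where plausible, tuberculosis PCR. Put the remainder in formalin, however good the cores look. Malignancy in either specimen counts as positive. A suspicious lesion still needs investigation after negative pathology or a positive culture.

The evidence is limited and retrospective, and may not extend to ground-glass lesions. Check your own gain by dividing the cancers found only by cell block by all confirmed cancers.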